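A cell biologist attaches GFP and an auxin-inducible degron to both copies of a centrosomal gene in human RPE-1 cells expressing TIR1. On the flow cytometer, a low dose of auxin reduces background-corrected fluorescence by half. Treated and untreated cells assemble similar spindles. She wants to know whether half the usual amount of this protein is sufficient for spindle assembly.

1. What would a hasty "yes" get wrong? It would treat untreated knock-in cells as normal, although tagging alone can raise or lower abundance.

2. What should she measure? She should assess spindles and protein in parental and knock-in cells, each with and without auxin. The parent lacks GFP, so she needs an antibody against the protein itself.

3. How does she find what really remains? She multiplies one half by the untreated knock-in level divided by the untreated parental level. If tagging doubled abundance, auxin only returned it to normal, leaving her question untested.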